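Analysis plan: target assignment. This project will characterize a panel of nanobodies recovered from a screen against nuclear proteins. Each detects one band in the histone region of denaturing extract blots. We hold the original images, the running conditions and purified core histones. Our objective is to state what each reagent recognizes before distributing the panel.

A western band can contain several comigrating proteins, and natural partners probably can reassemble there once SDS is removed. Testing only individual histones could therefore miss a nanobody that requires a heterodimer.

The first blot for every clone will accordingly include H2A with H2B, H3 with H4, and all four together, alongside extract and each histone separately. Mixtures will be equimolar, with about 0.5–1 µg per histone, matched across lanes. We will retain the original electrophoresis and transfer settings, check Ponceau staining and include a detection-only control.

A reactive individual histone will be scored as sufficient for binding. A reactive pair with negative components will be scored as partner-dependent. Reactivity requiring the full mixture will prompt omission of each histone in turn.

Because evidence for this behavior is limited to one nanobody, partner dependence will require two confirmations. Blotted subunits must gain signal after overlay with soluble partner, but not buffer, and ELISA must detect the complex but not its components. We will prioritize modifications, variants or other proteins only if assembled complexes also fail.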